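A tobacco relative's leaf, given a fluorescent reporter gene, glows brightest after three to five days. Give it genes for making the bioplastic PHB in its cytosol, harvest then, and you may find nothing. Polymer is measurable by day thirteen, after a second gene delivery. Probably the quick reporter has set too short a deadline for a slow product.

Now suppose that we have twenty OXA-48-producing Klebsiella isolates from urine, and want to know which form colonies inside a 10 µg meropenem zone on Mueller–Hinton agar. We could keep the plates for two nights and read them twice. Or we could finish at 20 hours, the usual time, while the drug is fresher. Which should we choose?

Ask yourselves whose pace set that usual time. It was the lawn's, our equivalent of the glow. The survivors near the disk are our polymer, and stopping early turns their lateness into absence. We would undercount positives.

So read twice. In these producers, a zone can be spotless at 20 hours and hold colonies at 40. Unlike the leaf, the plate needs no second dose. Measure diameters and photograph at 20 hours, call clear zones undetermined, and reincubate. As for fading drug, keep a susceptible strain and a meropenem–avibactam disk for the same period. If those zones stay empty, decay alone is an unlikely explanation. Call an isolate screen-negative only when its zone is still clear at 40 hours.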